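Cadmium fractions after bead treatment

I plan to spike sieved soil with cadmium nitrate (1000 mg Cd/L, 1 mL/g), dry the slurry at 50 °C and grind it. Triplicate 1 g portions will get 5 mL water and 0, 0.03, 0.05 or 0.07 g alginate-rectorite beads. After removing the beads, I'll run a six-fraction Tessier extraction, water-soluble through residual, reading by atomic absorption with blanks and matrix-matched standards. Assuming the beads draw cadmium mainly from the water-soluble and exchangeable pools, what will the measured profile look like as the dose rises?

Water-soluble and exchangeable cadmium will fall as the dose rises, probably with diminishing returns, and the sum of the six fractions will fall with them. The carbonate, iron-manganese oxide, organic and residual fractions will change little in mg/kg, so their percentage shares will rise. That rise does not mean cadmium has moved into them.

Your spike gives about 1000 mg/kg, or 1 mg per portion. Freshly added cadmium stays largely in the readily extracted pools, with very little in the residual fraction, and whatever the beads bind leaves with them.

Could losses in preparation or extraction distort this trend? They would need to vary with bead dose. Cadmium is not volatile at 50 °C, and drying and grinding precede division into portions, so those losses are shared. Every portion then undergoes the same extraction, with the main fractions far above detection limits. Modestly incomplete recovery will therefore shift all the profiles similarly, and comparison with your measured zero-bead control will show the decline.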